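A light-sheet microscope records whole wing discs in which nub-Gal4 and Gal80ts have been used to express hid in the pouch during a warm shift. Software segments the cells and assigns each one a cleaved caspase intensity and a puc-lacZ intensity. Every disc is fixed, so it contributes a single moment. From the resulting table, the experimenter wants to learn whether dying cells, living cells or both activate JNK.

Measured reporter equals what a cell has made minus what it has lost. Production lags caspase activation by hours, so early fixation finds almost no increase. Advanced apoptosis depletes the reporter, so prolonged induction plus recovery leaves mainly survivors labeled. It follows that dying cells are readable only between accumulation and loss.

To catch that interval, induce briefly and then wait, starting with 6 h at 30 °C and 6 h at 18 °C. Because the interval is only roughly known, check 0, 6, 12 and 24 h of recovery against hid-free controls, and keep whichever best labels caspase-positive cells.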